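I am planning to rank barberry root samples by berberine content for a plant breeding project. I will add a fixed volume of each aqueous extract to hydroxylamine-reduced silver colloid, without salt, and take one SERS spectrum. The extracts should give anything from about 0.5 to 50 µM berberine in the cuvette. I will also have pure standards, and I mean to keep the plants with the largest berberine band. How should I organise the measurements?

Run every extract as a series of closely spaced dilutions, adding each to fresh colloid in the same proportion. In water, berberine's signal on this colloid peaks near 1 µM and is weaker at 10–100 µM, so ranking single readings could discard your richest plants. One large dilution is no safeguard, because it can cross the peak unnoticed.

Whether root extracts show that peak is not established. Check by scanning standards at 0.1, 0.5, 1, 5, 10 and 100 µM final concentration alongside the dilution series of an extract, and see how added berberine responds in that extract. Stay with one colloid batch, one delay after mixing and one resolved band, such as 1242–1308 cm⁻¹.

Where an extract's band area declines steadily from the first dilution, calibrate in that range. Where it grows or holds steady, keep diluting until you have mapped the curve, and use the side where less berberine gives less signal. Multiply back by the dilution, and select plants on those concentrations instead of on raw band size.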